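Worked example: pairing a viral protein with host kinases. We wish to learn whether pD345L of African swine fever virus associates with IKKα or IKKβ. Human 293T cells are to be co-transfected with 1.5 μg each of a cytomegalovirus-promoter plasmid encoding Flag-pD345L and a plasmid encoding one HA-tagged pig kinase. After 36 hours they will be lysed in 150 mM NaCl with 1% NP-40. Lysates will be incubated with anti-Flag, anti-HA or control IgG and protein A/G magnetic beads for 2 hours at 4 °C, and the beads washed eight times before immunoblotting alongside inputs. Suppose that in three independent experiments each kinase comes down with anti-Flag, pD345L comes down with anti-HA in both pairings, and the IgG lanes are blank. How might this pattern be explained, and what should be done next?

The blank IgG lanes argue against sticking to beads or antibody in general. Recovery in both directions, in three experiments and after eight washes, indicates a reproducible and fairly stable complex.

Could tagged overexpression in human cells have created it? High concentrations can favour weak contacts, which limits what we can say about the extent of binding during infection. However, the kinases have the pig sequences, the tags are short peptides with no expected affinity for each other, and IKK signalling is well conserved between the species. Nothing here suggests an artefact, and the system suits the question of whether these proteins can associate. Because the two kinases normally share a complex, one could be recovered through the other, so direct contact remains a separate question.

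The pattern is best explained by pD345L associating with complexes containing IKKα and IKKβ. Next, use purified proteins to find which kinase it binds directly, and confirm the association with the endogenous kinases in pig macrophages.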